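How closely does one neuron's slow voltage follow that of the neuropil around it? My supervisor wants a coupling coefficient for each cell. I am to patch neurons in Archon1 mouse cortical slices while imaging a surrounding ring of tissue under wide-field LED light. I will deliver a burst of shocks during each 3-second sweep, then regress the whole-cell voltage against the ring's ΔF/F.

My regression could end up fitting a fading baseline. Archon1 slices dim by 4–5% per 3 seconds on some equipment like ours, outweighing typical responses, and laser-lit single-cell figures cannot vouch for my rig. I need two stimulus-free sweeps with the same ring, light and timing. After dividing each optical sweep by its starting level, I will subtract one from the evoked trace, and also from the other to see the leftover error. I will calculate coupling only where the slow optical signal greatly exceeds that error, and take field recordings for the rest.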